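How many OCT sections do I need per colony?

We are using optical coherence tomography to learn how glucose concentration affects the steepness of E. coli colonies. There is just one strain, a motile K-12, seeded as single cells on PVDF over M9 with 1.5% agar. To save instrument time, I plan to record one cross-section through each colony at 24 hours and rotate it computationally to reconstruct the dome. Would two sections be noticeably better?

The detail that stands out is a motile strain sitting on PVDF. Rotating a section assumes axial symmetry, but flagellated cells can move on the membrane even with 1.5% agar below it. Colonies can be visibly skewed within a day, so your steepness would depend on which colony and which direction you happened to scan. A second section might reveal that, but it would leave the underlying variability in place.

Make a ΔfliC derivative and run the entire glucose series with it, including the reference concentration. Eliminating flagellin gives the symmetric, repeatable colonies that your reconstruction needs. Adhesin genes such as fimA and flu should stay, because deleting them is unnecessary and may affect steepness itself.

Before relying on single sections, take full scans of both strains at 24 hours at your lowest and highest glucose levels. Look for circular footprints, matching profiles at several angles and agreement between cultures. The benefit is unquantified and has not been established across media. Also remember that flagella contribute to the matrix, so your conclusions will describe colonies that lack them.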